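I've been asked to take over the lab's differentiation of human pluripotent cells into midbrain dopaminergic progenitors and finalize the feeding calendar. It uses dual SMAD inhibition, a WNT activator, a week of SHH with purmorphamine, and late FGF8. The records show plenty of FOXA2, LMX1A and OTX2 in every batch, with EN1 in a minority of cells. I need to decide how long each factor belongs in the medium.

The customary move is to drop Hedgehog stimulation once FOXA2 is everywhere, trust endogenous SHH, and chase EN1 with WNT and FGF8. The flaw is that FOXA2, LMX1A and OTX2 plateau before the cells have a complete midbrain identity. Further purmorphamine can lift the EN1 fraction considerably without moving any of them. Our one-week pulse therefore belongs on my list of suspects.

I'll run sister wells with 2 µM purmorphamine from day 1, either for the existing week or to the end of patterning. Every other factor and the harvest day must match, especially as EN1 rises with time anyway. The evidence comes from one laboratory and the mechanism is untested, so I want at least three separate differentiations.

My deciding number will be EN1/LMX1A double-positive cells divided by total nuclei. I need staining for this, because extra transcript could come from cells that were already positive. The consistent winner goes on the calendar, provided FOXA2 and OTX2 hold. Since anterior hindbrain also expresses EN1, I'll confirm OTX2 in those same cells, with low GBX2 and KROX20.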